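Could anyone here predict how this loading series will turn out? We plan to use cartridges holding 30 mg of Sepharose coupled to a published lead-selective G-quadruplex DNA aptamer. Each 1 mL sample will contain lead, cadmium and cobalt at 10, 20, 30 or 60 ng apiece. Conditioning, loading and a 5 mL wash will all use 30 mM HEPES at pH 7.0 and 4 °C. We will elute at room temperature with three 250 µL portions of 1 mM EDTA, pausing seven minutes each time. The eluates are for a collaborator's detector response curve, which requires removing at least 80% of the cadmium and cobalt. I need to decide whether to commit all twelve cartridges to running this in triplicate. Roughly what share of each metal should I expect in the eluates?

Does a lead-selective aptamer guarantee a lead-selective cartridge? I can't assume so. Lead can preferentially stabilize a G-quadruplex while cadmium and cobalt bind its phosphates and bases. EDTA would then release all three.

Would the wash remove those loosely held metals? I'd expect 5 mL to clear unbound metal from such a small bed, but displacing bound metal takes competing cations. With a cold HEPES pKa near 7.8, roughly one molecule in seven is anionic, giving only 30/7, or about 4 mM, of counterion. With so little salt, the DNA could act as a general cation exchanger.

Could lead crowd the others out? The largest load is 60 ng divided by 207 g/mol, or 0.29 nmol. I don't know the coupling density, but even one nanomole of aptamer carries many nanomoles of phosphate, so I doubt it. Saturating the specific sites could lower lead recovery at high loads without excluding the other metals.

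Might elution fail instead? I think that is less likely, given excess EDTA, warming and three pauses. My main concern is that good, reproducible lead recovery could conceal poor separation.

What do I expect, then? My rough estimate is 70 to 100% of the lead, with perhaps half or more of both cadmium and cobalt. These are chemical judgments with wide uncertainty, but I put the odds at about three to one that at least one contaminant exceeds your 20% limit.

Would I commit all twelve? No, I would first run two, at 10 and 60 ng, measuring all three metals in the flow-through, wash and eluate. I would release the rest only if both contaminants are at or below 20% in both eluates, and otherwise hold them while developing a saltier wash.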